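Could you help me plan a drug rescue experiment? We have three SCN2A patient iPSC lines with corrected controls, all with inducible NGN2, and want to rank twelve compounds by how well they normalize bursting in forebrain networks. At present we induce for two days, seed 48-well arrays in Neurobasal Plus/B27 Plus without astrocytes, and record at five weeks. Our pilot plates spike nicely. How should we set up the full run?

Keep the neurons out of Plus for their first seven days on the arrays, using standard Neurobasal with B27 lacking vitamin A. Earlier exposure drives them toward posterior fates while leaving them active, so you could rank your compounds in the wrong cell type.

You also need to establish forebrain identity before induction. Give 500 nM LDN193189, 1 µM PD0325901 and 1 µM IWP2 for six days, using E6 on the first and N2B27 thereafter. Wash, then apply 2 µg/mL doxycycline for two days.

Seed in the retinoid-free medium with your maturation additives, doxycycline, 10 µM Y-27632 and 500 nM RO4929097, refreshing 70% two days later. On day five, give 1 µg/mL mitomycin C for an hour, then replace everything with retinoid-free medium containing 100 nM RO4929097. Start Plus on day seven.

At two weeks, look for roughly 80% FOXG1 and TBR1 staining and low HOXA1 in every line. Allow about seven weeks for bursting, and confirm a stable baseline before comparing compounds with vehicle.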